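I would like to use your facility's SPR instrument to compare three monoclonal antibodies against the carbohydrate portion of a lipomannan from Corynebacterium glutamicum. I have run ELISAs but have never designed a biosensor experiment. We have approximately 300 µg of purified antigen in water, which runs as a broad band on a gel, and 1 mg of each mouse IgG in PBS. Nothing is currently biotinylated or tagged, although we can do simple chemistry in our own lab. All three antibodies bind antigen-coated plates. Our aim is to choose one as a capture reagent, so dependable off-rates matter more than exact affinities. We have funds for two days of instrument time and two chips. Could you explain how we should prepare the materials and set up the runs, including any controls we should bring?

I would capture each antibody on an anti-mouse Fc surface and inject the lipomannan, which needs no tagging and mimics your intended use. Lipomannan is multivalent and forms micelles, so you will get apparent off-rates suitable for ranking.

Bring 50 µg of each IgG, an irrelevant isotype-matched control, and antigen aliquots, all spun before use. Deacylate 100 µg of antigen in 0.1 M NaOH for two hours at 37 °C, neutralize and desalt. This prevents micelles, but confirm by competition ELISA that it still binds. Coat those wells with native antigen, since without its fatty acids lipomannan will probably stick poorly to plastic and could look inactive even with its epitopes intact.

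On day one, amine-couple anti-mouse Fc to sample and reference cells of a CM5-type chip, keeping the second chip spare. Use HEPES-buffered saline at 25 °C, capture about 200 RU of IgG, and scout antigen at 0.1, 1 and 10 µg/mL. Regenerate with 10 mM glycine, pH 1.7.

On day two, run five threefold dilutions of both antigen forms at 30 µL/min, with three minutes of association and 15 minutes of dissociation, continuing overnight. Include the control IgG, a repeated concentration and buffer injections over each antibody to subtract capture drift.

Repeat one concentration at a third of the capture level. Faster dissociation indicates avidity or rebinding, so rank at the lower density. If nothing measurably dissociates, extend to an hour, then break ties with a capture ELISA in your sample matrix.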